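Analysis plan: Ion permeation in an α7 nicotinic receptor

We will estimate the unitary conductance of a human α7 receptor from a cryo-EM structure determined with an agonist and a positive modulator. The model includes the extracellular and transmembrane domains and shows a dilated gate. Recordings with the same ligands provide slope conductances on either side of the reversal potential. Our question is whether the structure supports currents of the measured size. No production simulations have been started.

The primary analysis will use relaxed snapshots. Deposited coordinates can combine a dilated gate with narrow extracellular side entrances, so fixing them could underestimate inward current severalfold and introduce spurious rectification.

Following staged restraint release, four replicates will each run for 1 µs without voltage or backbone restraints, allowing time for slow domain rearrangement. Ligands will be retained by 0.25 kcal/mol/Å² distance restraints. Frames will become eligible once domain RMSDs, pore hydration, and pore, apical and lateral radii have stabilized. Before calculating currents, we will commit to at least two frames with water-filled pores and typical entrances.

Each backbone will then be restrained to its chosen frame at 5 kcal/mol/Å², with the deposited structure serving as a control. We will run at least three 150 ns replicates at each of 0, ±100 and ±250 mV, setting the field to voltage divided by box height and extending sparsely sampled runs.

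Currents will be net charge per unit time. The outcomes compared with experiment will be inward slope, outward slope and their ratio. Because this approach is only lightly validated, we will report every snapshot, including any outward overshoot or residual asymmetry.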